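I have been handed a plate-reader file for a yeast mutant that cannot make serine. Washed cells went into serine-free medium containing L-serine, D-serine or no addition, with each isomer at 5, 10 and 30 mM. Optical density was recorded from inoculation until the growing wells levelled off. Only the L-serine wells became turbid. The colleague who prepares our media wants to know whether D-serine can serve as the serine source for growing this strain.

Seeing D-serine at 30 mM makes me pause, because that much can prolong the survival of yeast in spent medium even though it cannot replace the nutrient. That would matter if someone wanted to use failed growth to justify an inert control in an aging experiment. Here the measurement is growth and the question is also growth, so the usual reading of a rescue assay applies.

I will subtract the medium blank, plot each well's density over time, and calculate its increase from the starting value. Then I will compare each supplemented group with the wells that received nothing, using independent cultures as replicates. The L-serine wells show that the inoculum was alive and that the medium supplied everything else it needed. The unsupplemented wells account for any residual growth on stored serine.

Provided the readings agree with the visible turbidity, I will reply that D-serine does not support this mutant's growth at any tested concentration up to 30 mM. We should keep making the medium with L-serine.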